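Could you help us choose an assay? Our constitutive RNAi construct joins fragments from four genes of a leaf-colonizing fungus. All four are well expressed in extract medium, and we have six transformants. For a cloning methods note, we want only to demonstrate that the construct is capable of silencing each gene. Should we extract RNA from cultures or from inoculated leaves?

Use cultures, though I did pause over trusting one condition to speak for another. Unmeasured members can escape a treatment, as when cells expressing one of several premixed plasmids fail to express the rest. Similarly, genes silenced in culture can escape in leaves, making a family seem unnecessary for colonization.

That may well happen in your lines, but it only misleads when a conclusion depends on silencing in the host. Yours concerns capability, which knockdown in any condition establishes. Grow the transformants beside wild type and empty vector in triplicate, measure each gene with primers outside the fragments, and report the knockdown in that medium.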